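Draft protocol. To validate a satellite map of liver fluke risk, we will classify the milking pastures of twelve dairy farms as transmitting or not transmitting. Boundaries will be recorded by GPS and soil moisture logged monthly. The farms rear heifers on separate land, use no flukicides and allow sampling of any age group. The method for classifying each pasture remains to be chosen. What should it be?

Comments. The labels will belong to places, but the samples will come from animals that move between places. Anything an animal retains travels with it and can be credited to the wrong ground. Flukes from the rearing land could thus earn a safe milking pasture a "transmitting" label, and an accurate map would seem to miss hazards.

Avoid classifying by the share of old cows that test positive. Without treatment, heifer infections can apparently leave much of a herd seropositive for years, probably sustained by a few surviving flukes. Base the labels on evidence of new infection:

1. Record where each cohort has grazed, including dry periods.
2. Before turnout, obtain numerical ELISA values (S/P%) from second-season heifers, first-lactation cows and the oldest cows. Add coproantigen tests or egg counts for the cows.
3. Plot values against age. Provisionally read a decline with few eggs as persistence, and consistently high values with strong faecal results as reinfection.
4. Follow seronegative cows on each mapped pasture, repeating serology at housing and faecal tests in winter or spring.
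5. Label a pasture transmitting if they seroconvert with no other exposure, and low risk for that season if they stay negative. Where no such cows are available, mark the label unconfirmed.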